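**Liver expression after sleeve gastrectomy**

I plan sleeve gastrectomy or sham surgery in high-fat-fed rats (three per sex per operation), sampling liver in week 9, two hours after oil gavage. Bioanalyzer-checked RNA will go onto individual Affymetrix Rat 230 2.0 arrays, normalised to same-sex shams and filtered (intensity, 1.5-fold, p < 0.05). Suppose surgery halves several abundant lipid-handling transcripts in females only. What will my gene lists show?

A halving is one log2 unit, against a fold-change threshold of 0.58. With a rough between-rat standard deviation of 0.25 to 0.35 log2 units, three animals per group give an expected t statistic of about 3.5 to 5, above the required 2.8. Roughly three quarters or more of such transcripts should therefore pass, although particularly variable responders to the oil gavage may be missed.

Hybridisation or normalisation could distort that difference. Arrays compress ratios somewhat, but a halving would have to lose about 40% of its log difference to fail the filter. That is mainly a concern for the few probes near saturation, and abundant transcripts are otherwise among the best measured. Several changing genes will not shift global normalisation, while same-sex shams remove the large baseline sex differences of rat liver. Neither process is likely to manufacture a coherent, female-only fall in lipid genes.

Screening about 31,000 probe sets will also produce chance hits. The p threshold alone could admit around 1,500, but the intensity and fold filters should reduce that to roughly tens or low hundreds per sex. These will tend to be functionally scattered and close to the cutoff, and they will not displace the real changes.

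The female list should therefore contain most of the affected lipid-handling transcripts, at about 0.5 to 0.6 of sham levels. In males, the same transcripts should sit near 1.0 and generally be absent from the list. Both lists will carry some unrelated chance entries. The female decrease would be real and should reproduce by qPCR, with a sex-by-surgery interaction providing the appropriate test of its sex specificity.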